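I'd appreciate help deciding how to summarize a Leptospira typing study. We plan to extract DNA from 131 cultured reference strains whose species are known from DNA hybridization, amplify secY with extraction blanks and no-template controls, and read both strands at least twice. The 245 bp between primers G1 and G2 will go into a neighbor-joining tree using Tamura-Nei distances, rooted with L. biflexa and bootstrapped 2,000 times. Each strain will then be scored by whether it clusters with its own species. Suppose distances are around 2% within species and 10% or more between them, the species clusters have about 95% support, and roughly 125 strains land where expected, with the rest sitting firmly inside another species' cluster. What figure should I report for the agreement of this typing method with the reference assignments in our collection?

The first thing to weigh is whether 245 bp carries enough information to separate the species. Your distances correspond to roughly 5 differences within a species and 25 or more between species. That is a wide gap, and bootstrap support of about 95% confirms that the groupings are well resolved. The fragment might not mirror the whole gene, but it is the typing method you are evaluating, and you are scoring it against independent hybridization assignments. Any misplacement it causes is therefore already counted in your result.

The six strains sitting firmly in other clusters belong in the denominator as disagreements, whatever the cause. List them with both assignments, and use the term agreement, since the tree alone cannot say which assignment is right.

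Report that secY G1–G2 typing agreed with the reference species for 125 of 131 strains, or 95.4%, with a 95% Wilson confidence interval of approximately 90% to 98%.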